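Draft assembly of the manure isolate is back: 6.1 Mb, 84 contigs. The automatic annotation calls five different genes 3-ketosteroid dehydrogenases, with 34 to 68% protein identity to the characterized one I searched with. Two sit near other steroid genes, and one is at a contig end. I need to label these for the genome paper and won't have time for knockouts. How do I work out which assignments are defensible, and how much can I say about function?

You can probably defend all five as family members, but I'd reserve "putative 3-ketosteroid dehydrogenase" for those supported by phylogeny and conserved residues, ideally with gene context too. Several paralogues are common in steroid-degrading actinobacteria, so five is plausible.

1. Check the gene models. Compare lengths and alignment coverage, looking for at least 80% of the reference. For the contig-end gene, inspect read depth and the assembly graph in case it is a fragment, duplicate or contaminant. If truncated, label it partial or finish it by PCR and Sanger sequencing.
2. Search each protein against Swiss-Prot and run InterProScan. A full-length 68% match is strong evidence, whereas 34% could be either a true paralogue or a related flavoprotein with another job.
3. Align them with characterized enzymes using MAFFT. Check the FAD-binding region and the catalytic residues established for Rhodococcus erythropolis SQ1 KstD1, which has a crystal structure.
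4. Build a tree in IQ-TREE with model selection and 1,000 ultrafast bootstraps. Include characterized delta-1 and delta-4 ketosteroid dehydrogenases, which annotation pipelines can confuse, plus fumarate reductase relatives. Look for support of at least 95% for grouping with characterized enzymes.
5. Examine about ten genes on either side. Neighbours such as kshA, kshB or the hsa genes strengthen the case for your two clustered candidates, although a solitary gene can still be functional.

Call candidates with intact catalytic residues and clear KstD placement "putative 3-ketosteroid delta-1-dehydrogenase". Label ambiguous ones "FAD-dependent oxidoreductase" and note the similarity. Put identity, coverage, residues, clade and neighbours in a supplementary table, using locus tags because numbered kstD names imply orthology.

For the strongest, you could write that the gene "is predicted to encode a 3-ketosteroid delta-1-dehydrogenase, based on phylogeny, conserved catalytic residues and genomic context". Sequence alone won't establish substrate preference, expression or which copy the organism needs. If reviewers want more, expressing the best candidate in E. coli and assaying androstenedione conversion is usually quicker than knockouts.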